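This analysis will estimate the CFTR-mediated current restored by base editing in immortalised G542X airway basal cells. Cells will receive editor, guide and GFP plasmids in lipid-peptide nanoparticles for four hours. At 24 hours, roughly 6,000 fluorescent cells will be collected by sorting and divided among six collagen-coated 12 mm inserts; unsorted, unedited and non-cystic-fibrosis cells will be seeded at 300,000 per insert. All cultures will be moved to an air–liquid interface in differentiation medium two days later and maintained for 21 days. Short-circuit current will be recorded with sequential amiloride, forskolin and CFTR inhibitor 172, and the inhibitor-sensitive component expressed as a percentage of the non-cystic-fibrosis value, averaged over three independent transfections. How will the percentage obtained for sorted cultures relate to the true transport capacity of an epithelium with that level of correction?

I'll start with what each insert receives. Six thousand sorted cells divided six ways is 1,000 per insert, against 300,000 in the controls. On about 1.1 cm², that is a 300-fold deficit, or just over eight doublings. Allowing roughly one doubling a day and no sorting losses, I'd have about 4,000 cells at airlift. Even well spread, they would cover only a few percent of the membrane, while the controls should be confluent.

Could they catch up over 21 days? Immortalised cells may keep dividing, but air exposure and differentiation medium are poor conditions for that much expansion. Medium will seep through the bare membrane, and any sheet that eventually closes will have had less time to differentiate. Short-circuit recording needs a continuous, polarised barrier. Uncovered areas transport nothing and shunt the tissue, making the clamp unreliable, and normalising to a properly formed control cannot correct that.

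I also wonder whether transfection, editing and sorting themselves impair differentiation. They may cost some viability, but the stress is largely transient, and it would need to persist for weeks to rival this seeding deficit. I expect it to be minor, and mock-edited, sorted cells at full density would reveal it.

So I expect the sorted percentage to substantially underestimate the true transport capacity, quite possibly reading near zero or being unmeasurable because resistance is too low. It could even fall below the unsorted value despite better correction. I'd expand the sorted cells submerged on collagen until I had 1.8 million for six inserts, roughly eight to nine doublings, and passage the controls alongside. Then I'd seed every group at 300,000, airlift only after confirming confluence and resistance, and measure editing in the expanded population, so that the current corresponds to a known level of correction.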